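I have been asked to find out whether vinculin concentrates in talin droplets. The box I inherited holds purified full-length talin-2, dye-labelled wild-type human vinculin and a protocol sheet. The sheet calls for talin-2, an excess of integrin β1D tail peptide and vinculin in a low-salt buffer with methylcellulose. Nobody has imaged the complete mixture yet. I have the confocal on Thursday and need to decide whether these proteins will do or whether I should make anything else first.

I will use the wild-type vinculin and follow the sheet as written.

I would need a different construct if vinculin had to engage closed talin by itself. In that case its head holds its tail through two contacts, and both must be disrupted, using N773A/E775A together with K944Q/R945Q/K1061Q. Neither wild type nor the double mutant would give useful droplets.

But my mixture contains excess β1D peptide. That opens talin-2 and condenses it, and the resulting droplets recruit wild-type vinculin. Making a mutant would cost time and tell me less about the normal protein.

On Thursday I will prepare the complete mixture, one without vinculin and one without peptide. I will match their final salt, including what comes from the stocks, and image each after an hour at room temperature. The sample without vinculin should still condense and will give me the background in the dye channel. The sample without peptide should stay clear. To measure enrichment, I will divide the background-corrected fluorescence inside the droplets by that in the surrounding solution.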